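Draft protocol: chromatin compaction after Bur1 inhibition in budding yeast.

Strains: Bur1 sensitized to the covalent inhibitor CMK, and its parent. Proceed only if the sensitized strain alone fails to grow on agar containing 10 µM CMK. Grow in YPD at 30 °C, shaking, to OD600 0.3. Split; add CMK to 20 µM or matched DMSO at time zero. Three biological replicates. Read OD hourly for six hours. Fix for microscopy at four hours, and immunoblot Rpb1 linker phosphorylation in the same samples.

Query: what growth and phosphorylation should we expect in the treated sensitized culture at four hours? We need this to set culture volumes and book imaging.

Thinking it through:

Bur1 is essential and phosphorylates the Rpb1 linker, so the obvious prediction is a lasting arrest with little linker signal. The parent controls for off-target toxicity, and matched DMSO covers the solvent. What I doubt is whether one dose still works four hours later.

CMK is a chloromethyl ketone, an electrophile that can react with nucleophiles other than the engineered cysteine. YPD is rich in peptides and contains some thiols, and the cells add glutathione and a growing mass of protein. These can all consume the drug. Covalent binding permanently disables only the Bur1 molecules already hit, so once free CMK runs low, newly made kinase restores activity.

Does the agar test rule this out? It shows that CMK survives well enough in medium to stop a small inoculum, which argues against very rapid destruction by medium alone. But those few cells draw on a large reservoir of drug, whereas a culture at OD 0.3 has millions of cells per millilitre. Doubling the concentration may not make up that difference, and failure to form colonies says little about the first few divisions anyway.

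I therefore expect an early loss of phosphorylation and a temporary slowing, with continued growth and partial or even substantial recovery of phosphorylation by four hours. I am moderately confident of this, though much less sure of the timing, and laboratories report mixed results on whether inhibition fades in liquid. With a 90-minute doubling time, controls should approach OD 2, and I would budget for treated cultures at roughly 1 to 1.5, sizing volumes so that 0.6 would still give enough material.

Before booking four-hour imaging, I would run one pilot with blots at 30 minutes and one, two and four hours, comparing a single dose with hourly fresh CMK. I would then image under whichever schedule keeps the linker unphosphorylated, since the present draft risks measuring recovering cells.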